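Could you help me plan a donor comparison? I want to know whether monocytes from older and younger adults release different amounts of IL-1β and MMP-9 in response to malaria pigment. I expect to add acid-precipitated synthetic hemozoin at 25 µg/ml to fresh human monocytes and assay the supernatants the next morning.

Pilot your material against natural pigment at equivalent heme concentrations first. In human monocytes, acid-precipitated hemozoin of unchecked size can miss the rise natural pigment causes in both your markers.

Prepare the pilot batch with dropwise acid and steady stirring, and confirm 0.8–1.0 µm crystals by electron microscopy. Looser synthesis gives nanocrystals, which beat parasite-sized synthetic crystals per unit mass in a mouse macrophage line. Whether human cells agree remains open.

Adopt the batch if it reproduces both natural responses. Failing that, record the mismatch and compare your donors using natural pigment.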